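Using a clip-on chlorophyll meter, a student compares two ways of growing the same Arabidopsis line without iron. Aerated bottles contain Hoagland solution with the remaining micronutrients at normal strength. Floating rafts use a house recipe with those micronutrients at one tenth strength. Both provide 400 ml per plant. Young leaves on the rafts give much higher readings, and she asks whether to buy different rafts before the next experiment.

1. What would a quick verdict against the rafts get wrong? It would assume that greener leaves mean leaked iron, although they need not contain more iron. The raft recipe dilutes both manganese and zinc.

2. Why would that preserve colour? Iron-starved roots induce transporters that also admit these metals, which apparently intensify chlorosis. Diluting both, like crowding plants, reduces their accumulation.

3. What should she do? She should restore normal micronutrients except iron, retain 400 ml per plant and compare again. If the gap persists, she should measure leaf manganese, zinc and iron.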